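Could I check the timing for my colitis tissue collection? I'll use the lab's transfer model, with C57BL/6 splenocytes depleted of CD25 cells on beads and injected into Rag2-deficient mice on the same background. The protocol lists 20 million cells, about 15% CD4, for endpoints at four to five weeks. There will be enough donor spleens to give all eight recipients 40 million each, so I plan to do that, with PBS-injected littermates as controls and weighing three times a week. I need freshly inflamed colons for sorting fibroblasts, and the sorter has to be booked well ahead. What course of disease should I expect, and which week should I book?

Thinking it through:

Will twice the cells bring colitis sooner? I first check what the dose means. The protocol delivers about three million CD4 cells, and yours would deliver six million. Classic transfers of purified naive cells use about half a million. So I doubt that pathogenic precursors are in short supply.

What else changes when the dose doubles? The host becomes less empty. This disease depends on T cells expanding vigorously against gut microbes in a lymphopenic animal. A larger graft competes more for cytokines and antigen, so each cell divides less. You also double the B cells, CD8 cells and leftover regulatory cells. CD25 beads miss Foxp3 cells with little CD25, and those can rebuild a suppressive pool. Their starting fraction stays the same, but they may keep up more easily when effectors expand less.

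Could the extra effectors win anyway? They could, so I cannot exclude earlier disease. But I lean toward a course that is no faster, and possibly later, milder or patchier. Would your controls reveal why? No, because PBS mice provide a healthy baseline and say nothing about dose. Graft versus host disease worries me little, since the backgrounds match. Microbiota is a small concern if the protocol's timing comes from your current colony.

What does that mean for the sorter? The four to five week window belongs to 20 million cells. At 40 million, you risk reaching your slot with too little inflammation. I am only moderately confident of that direction, but quite confident that the timing cannot simply be scaled.

I would give all eight mice 20 million cells and book the start of week five, around days 29 to 31. Expect soft stools and weight loss to emerge around weeks three to four. Check fecal lipocalin-2 at week three, since weight alone can miss colitis.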